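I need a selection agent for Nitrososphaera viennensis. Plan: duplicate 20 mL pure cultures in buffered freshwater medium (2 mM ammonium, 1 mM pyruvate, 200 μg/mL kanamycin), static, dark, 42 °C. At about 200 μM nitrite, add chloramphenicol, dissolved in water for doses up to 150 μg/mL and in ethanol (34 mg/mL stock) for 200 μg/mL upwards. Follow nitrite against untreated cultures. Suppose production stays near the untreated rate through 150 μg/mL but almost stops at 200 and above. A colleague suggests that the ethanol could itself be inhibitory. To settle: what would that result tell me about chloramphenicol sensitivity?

The first quantity to establish is the solvent dose. Reaching 200 μg/mL from a 34 mg/mL stock takes about 118 μL per 20 mL, giving 0.6% ethanol, or roughly 100 mM. Between 150 and 200 μg/mL, the drug therefore rises by only a third, while ethanol goes from zero to fifty times the starting ammonium concentration.

Many heterotrophic bacteria tolerate that much ethanol, but they are a poor guide to an ammonia oxidiser. Its energy supply depends on ammonia monooxygenase, a membrane enzyme susceptible to small organic compounds, including short-chain alcohols. Nitrite production reports directly on that pathway, so 100 mM ethanol could plausibly account for the whole effect. Untreated cultures cannot reveal this.

A true drug threshold is the alternative, but it would require a change from almost no inhibition to almost complete inhibition over a 1.3-fold range, exactly where the solvent changes. A reversible translation inhibitor should normally show partial effects at lower doses, and existing enzyme should keep making nitrite for a while.

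The likeliest reading is therefore ethanol inhibition, as the colleague suggests. The result would show little chloramphenicol sensitivity through 150 μg/mL and leave sensitivity above that undetermined. It would not justify selection at 200 μg/mL. Ethanol-only cultures should be run at matching volumes, alongside higher doses prepared without ethanol. Chloramphenicol dissolves in water to about 2.5 mg/mL, so these can be made directly in medium.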